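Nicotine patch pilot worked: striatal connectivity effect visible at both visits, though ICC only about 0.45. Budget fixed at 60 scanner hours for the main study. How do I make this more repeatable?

I'd put the hours into a placebo-controlled crossover with longer rest scans and tight control of nicotine exposure. An ICC of 0.45 is ordinary for resting connectivity, and imprecise from a pilot. It measures how consistently people rank, so a group effect can replicate well despite it, as yours seems to have.

Book 28 people for two one-hour sessions, keeping four hours for failures. That gives 80% power for about dz = 0.55. Expect a smaller effect than the pilot's.

In priority order, I'd make these changes:

- Collect 25 to 30 minutes of rest per session in three runs, since more data is the most dependable way to improve reliability. Use a fixation cross and monitor wakefulness, as people may be sleepier on placebo.
- Keep the pilot's dose and patch-to-scan interval, match time of day and caffeine, and counterbalance order about a week apart. For smokers, verify overnight abstinence with exhaled CO. Measure plasma nicotine if you can.
- Preregister one striatal measure and pipeline from the pilot. Averaging over the relevant connections is usually steadier than using a peak edge.
- Record pulse and breathing and model their slow effects, since nicotine changes heart rate.
- Use multi-echo if your site has a proven sequence, with voxels around 2.5 to 3 mm and multiband no higher than about 4, because heavy acceleration costs striatal signal.

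Before booking, recompute the pilot's effect and ICC using increasing amounts of each scan. If they are still improving at full length, longer scans should pay. If they level off early, daily variation is probably the limit, and about 38 people in 45-minute slots is the better buy.

If your aim is to predict individual responses, you need the ICC of the nicotine minus placebo difference, which is usually lower than for either condition. Repeating both conditions would help, but leaves only 15 people, so I'd keep that question exploratory.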